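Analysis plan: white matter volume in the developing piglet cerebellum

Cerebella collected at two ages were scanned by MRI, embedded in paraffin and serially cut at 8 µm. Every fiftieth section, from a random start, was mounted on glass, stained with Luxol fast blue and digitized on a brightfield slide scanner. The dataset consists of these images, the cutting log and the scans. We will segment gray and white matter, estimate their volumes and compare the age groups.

The images are of detached sections viewed in transmitted light, so no uncut tissue lies beneath them. Depth contamination arises when the paraffin block itself is photographed, and is then handled with polarized lighting set a few degrees from Brewster's angle. It cannot arise in these slides, and we will use standard brightfield analysis.

We will correct background shading, mask the tissue and segment white matter by its myelin staining. A reader blinded to age will review the boundaries anatomically, since immature white matter may stain weakly. Folds and tears will be flagged under the same rules for both groups.

Volume will be estimated by the Cavalieri formula, V = d × ΣA, where A is the segmented area on each section and d is the 0.4 mm sampling interval. We will compare total histological volume with MRI volume to estimate processing shrinkage for each specimen, and report both raw and adjusted values. Age differences will be presented with confidence intervals, using the animal as the unit of analysis.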